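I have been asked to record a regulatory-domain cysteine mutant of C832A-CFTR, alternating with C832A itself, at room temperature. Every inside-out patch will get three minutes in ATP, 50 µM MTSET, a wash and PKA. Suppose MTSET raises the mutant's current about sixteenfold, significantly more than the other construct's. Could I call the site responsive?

I would be crediting one engineered residue for a change in a whole protein, and a stock's own activity can hide inside such a number. Cytoplasmic MTSET can lastingly lift C832A current about threefold, while MTSES can irreversibly depress it, probably through native cysteines. Labs disagree, so each needs its own measurement.

To mislead me, though, that contribution would have to go unmeasured. My alternating patches already put the parent through the same reagent under the same conditions. A significant excess over that response is exactly what defines a responsive site, and sixteenfold is a typical size for one.

I could call the site responsive. I will record as planned and report both constructs' fold increases.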